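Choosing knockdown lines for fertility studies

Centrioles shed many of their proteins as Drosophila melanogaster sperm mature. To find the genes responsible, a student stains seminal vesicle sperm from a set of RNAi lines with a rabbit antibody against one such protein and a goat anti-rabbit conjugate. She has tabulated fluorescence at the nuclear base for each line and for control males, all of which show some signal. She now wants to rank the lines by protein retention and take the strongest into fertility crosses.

A ranking is meaningful only if the fluorescence comes from the protein. In mature fly sperm, goat and donkey IgG secondaries usually label the centriolar region independently of the primary. The table may therefore reflect how much secondary each line binds, and subtracting nearby background cannot remove a signal confined to the measured spot.

The student should collect new measurements before setting up crosses. She replaces the goat conjugate with a rabbit-specific VHH nanobody or chicken IgY, applied overnight at 4 °C. Because the record for these reagents is slim, she first confirms that the conjugate alone gives no focus in mature sperm of each line, under the same staining and exposure. Immature stages cannot substitute, as they may lack the unwanted binding. Matched nonimmune rabbit IgG shows whether the primary might contribute a focus of its own.

With these controls blank, she averages the background-corrected intensity for each male and ranks lines by their excess over control males. Leading lines advance to crosses once a fluorescently tagged version of the protein confirms retention.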